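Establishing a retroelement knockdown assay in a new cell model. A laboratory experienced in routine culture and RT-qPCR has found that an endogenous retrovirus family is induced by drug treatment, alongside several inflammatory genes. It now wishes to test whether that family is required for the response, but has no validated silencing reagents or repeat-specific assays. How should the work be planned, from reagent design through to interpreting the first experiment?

Build the measurement assay first, then validate silencing, and only then test the drug response.

- Identify the induced copies, ideally from stranded, paired-end RNA-seq analysed with TEtranscripts or Telescope, and design against those.
- Validate two or three primer pairs in separate regions, aiming for 90 to 110% efficiency. DNase treatment and no-RT controls are essential because genomic copies are abundant.
- Screen four to six siRNAs against conserved regions at about 10 nM, keeping two that give roughly 70% knockdown under drug without inducing interferon genes themselves. Inducible shRNA suits longer treatments, while CRISPRi suits nuclear transcripts or shared LTR promoters.
- When validating each reagent, measure about five other expressed families with family-specific primers, with and without drug. Even families with no sequence match may fall, possibly through reduced interferon or NF-kB signalling to their promoters.
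- Run a time course to choose the earliest harvest with clear induction and good viability.
- Compare both reagents and a non-targeting control, with vehicle or drug added 24 to 48 hours after transfection, in three independent experiments. Measure the family, four inflammatory genes, two stable reference genes and viability. Include a poly(I:C) challenge to check that signalling remains intact.

If both reagents blunt the drug response but spare the poly(I:C) response, the family probably contributes. If other families also fall, attribute the effect to lowering several families by targeting one, even when both reagents agree. An effect with only one reagent suggests off-target activity. No effect is informative only if knockdown held the RNA near untreated levels, and even then the LTRs could act as enhancers, which CRISPRi can test.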